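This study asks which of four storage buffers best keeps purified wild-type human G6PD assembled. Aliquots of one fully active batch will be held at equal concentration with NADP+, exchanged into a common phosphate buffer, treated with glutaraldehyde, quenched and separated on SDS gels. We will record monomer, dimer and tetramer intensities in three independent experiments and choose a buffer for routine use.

An SDS gel shows only those oligomers that survive the run. Without cross-linking, functional G6PD mostly dissociates, while variants with defective structural NADP+ binding can persist as slow dimers. That observation is inconsistent across labs and needs checking against activity wherever it is used.

Here, glutaraldehyde fixes assemblies of active wild type before electrophoresis, so the conventional reading applies. We will subtract background, calculate (dimer + tetramer) / (monomer + dimer + tetramer), and treat higher values as better retained assembly. We will then verify activity in the chosen buffer.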